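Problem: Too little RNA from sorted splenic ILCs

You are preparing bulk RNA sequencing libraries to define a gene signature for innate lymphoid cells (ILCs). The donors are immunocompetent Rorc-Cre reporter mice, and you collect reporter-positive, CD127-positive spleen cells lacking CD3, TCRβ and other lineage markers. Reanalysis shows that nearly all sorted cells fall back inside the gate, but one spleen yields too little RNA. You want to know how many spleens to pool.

First check what you are collecting. Most of this splenic gate may be αβ T cells, which share the reporter and CD127 and can downregulate CD3 and TCRβ together. Pooling would give you a largely T cell signature. Reanalysis shows only that the sorter followed your gate.

Remedy: Run a pilot with CD5 on its own detector, since these T cells retain it. Within live, single, CD45-positive, lineage-negative, CD3-negative, TCRβ-negative, reporter-positive cells, collect only CD5-negative events. Draw the cutoff from a fluorescence-minus-one tube and the same spleen's T cells, and save the plot.

Measure the CD5-positive fraction, f, per mouse. Usable yield is the old yield × (1 − f). Divide the cell number your library needs by that yield and round up. Be prepared for several times more spleens, although estimates are sparse and your pilot must decide.

Confirmation: Test both fractions for Trac and Trdc by quantitative PCR beside αβ T, γδ T and non-T controls. Abundant Trac in the discarded fraction supports T cell identity but does not prove rearrangement.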